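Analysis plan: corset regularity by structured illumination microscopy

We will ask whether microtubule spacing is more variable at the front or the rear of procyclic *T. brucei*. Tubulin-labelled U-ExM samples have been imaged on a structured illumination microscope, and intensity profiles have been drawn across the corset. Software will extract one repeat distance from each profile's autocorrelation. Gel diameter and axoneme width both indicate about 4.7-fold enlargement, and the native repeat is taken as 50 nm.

Permitted lags will be set empirically. Whatever the microscope, the corset can expand differently from gel and axoneme, giving roughly 300 nm, or sixfold, where scaling predicts 235 nm. Because this value may vary with protocol, we will first examine Fourier spectra from about ten flat patches, drawn from both cell ends, over 190–470 nm. A band will be accepted if keeping it preserves the stripes and removing it largely erases them. Only then will we narrow the lag range around the observed mean, retaining the spread at both ends.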